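Passing an easy test tells you little about a harder one that follows, and if you confuse the two, you will overestimate your success.

Consider protecting a protein from freezing. A trace of soap-like additive can stop the thawed sample from growing cloudier, so it seems to work. But the clumps have already formed, and preventing them takes far more additive. Spin the tube, and hardly any more protein stays dissolved than without the additive.

Or consider mosquitoes. Malaria cysts in the gut show that an infection has begun, but the parasites must still reach the salivary glands. In the heat many never do, possibly because the cysts are destroyed or stay shut. Both readouts stop short of what we care about.

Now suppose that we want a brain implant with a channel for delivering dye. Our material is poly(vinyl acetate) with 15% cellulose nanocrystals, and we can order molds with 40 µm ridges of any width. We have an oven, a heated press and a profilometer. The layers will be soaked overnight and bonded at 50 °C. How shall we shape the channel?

You will be tempted to pick a process by inspecting the unfinished part. That rewards whichever process best meets the easy requirement. Our steady signal, or our gut cyst, is a deep dry groove, and our hard requirement is staying open once softened. Profilometry would pick casting and peeling, and we would lose half to three quarters of that depth in sealing.

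No analogy will give you the remedy, so learn it. Cast the film and dry it under vacuum at 60 °C for a week. Leave it on its mold and press it at 90 °C for one hour, treating the cover likewise. Judge the result from sections cut after bonding. And order ridges 50 µm wide, because on the limited evidence we have, those channels keep working after implantation, while even pressed 100 µm ones collapse.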